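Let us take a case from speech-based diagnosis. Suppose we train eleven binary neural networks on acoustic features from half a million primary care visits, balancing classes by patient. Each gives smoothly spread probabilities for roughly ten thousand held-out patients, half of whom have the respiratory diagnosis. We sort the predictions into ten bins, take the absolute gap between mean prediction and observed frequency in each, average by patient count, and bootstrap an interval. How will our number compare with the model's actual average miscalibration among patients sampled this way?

We might first wonder whether the bin boundaries are deciding the result. Pooling hides error when overprediction and underprediction cancel inside a bin. If the error has the same sign throughout a bin, averaging loses nothing. With smoothly spread predictions, we expect a smooth calibration curve that crosses the diagonal only once or a few times, and near those crossings the error is small anyway. To conceal much, the curve would have to swing repeatedly above and below the diagonal within single bins, which we have no reason to expect. Moving the boundaries should therefore change little.

We can also put a rough size on sampling error. With about a thousand patients per bin, each observed frequency has a standard error of around 0.015. Because we take absolute gaps, even a perfectly calibrated model would score roughly 0.01, and the ordinary bootstrap interval does not remove that offset. The offset fades once the true gaps reach a few percentage points, and averaging across bins leaves sampling variation of roughly 0.005. Training and test patients are both balanced, so our estimate applies to the half-and-half population we asked about.

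Our number will therefore be close to the actual average miscalibration, usually within about one percentage point, reading slightly high if the model is almost perfectly calibrated.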